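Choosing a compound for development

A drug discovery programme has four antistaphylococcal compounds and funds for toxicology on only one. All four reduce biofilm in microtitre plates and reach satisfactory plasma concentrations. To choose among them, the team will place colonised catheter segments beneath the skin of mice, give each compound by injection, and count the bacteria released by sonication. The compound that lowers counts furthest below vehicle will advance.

A fair ranking requires that the compounds reach the bacteria. Split every segment lengthwise before inoculation, and implant it with the opened lumen facing down against the tissue, including in controls.

Beneath the skin, an intact tube carries no blood and becomes plugged with tissue and immune cells. This probably shelters bacteria that sonication later recovers, so a useful compound may be discarded. Evidence on the size of this bias is limited, and it may differ among drugs. Compare split and intact segments with a reference antibiotic before ranking candidates.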